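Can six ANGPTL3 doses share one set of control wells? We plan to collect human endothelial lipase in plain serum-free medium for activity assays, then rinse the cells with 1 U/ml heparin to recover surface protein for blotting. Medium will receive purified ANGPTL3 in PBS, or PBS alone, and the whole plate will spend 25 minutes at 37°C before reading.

Best answer: Sharing a baseline across a warm incubation assumes that background loss is the same everywhere, and a stray ingredient can upset that. Gut scrapings, for example, can lose a membrane protein that survives in washed villi, probably because digestive enzymes get mixed in.

The candidate here would be heparin. At 1 U/ml and 37°C, it blocks ANGPTL3 and reduces the soluble lipase's half-life from around 25 minutes to 15, which looks like inhibition beside an untreated control. But it has to be in the incubation to do so. Yours touches the cells only after the assay medium has been removed, and that rinse goes onto a gel.

So yes, use one replicated set of PBS wells per plate. Divide each dose's blank-subtracted slope by their mean, subtract the result from one, and fit your dose response as usual.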